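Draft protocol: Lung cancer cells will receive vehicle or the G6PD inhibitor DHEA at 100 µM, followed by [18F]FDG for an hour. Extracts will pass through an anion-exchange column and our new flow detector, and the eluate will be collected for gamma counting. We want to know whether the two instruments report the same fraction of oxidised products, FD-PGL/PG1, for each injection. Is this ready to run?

Comments: An inhibitor of natural substrate turnover is being paired with an analogue, which misleads when a conclusion needs both to respond alike. DHEA can raise FD-PGL/PG1 even though G6PD knockdown lowers it. Laboratories differ, so anyone assigning enzymes should check with FDG-6-phosphate assays and separate G6PD and H6PD knockdowns.

Here, however, each injection is compared with itself. Whichever way DHEA moves the peak, both instruments see the same material. Proceed as drafted.

1. Extract in cold 3:1 methanol and buffered saline.
2. Elute with a phosphate gradient, and decay-correct both records.
3. Divide the combined lactone and acid signal by the sum of all peaks at least five times background.
4. Compare the paired fractions, injection by injection.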